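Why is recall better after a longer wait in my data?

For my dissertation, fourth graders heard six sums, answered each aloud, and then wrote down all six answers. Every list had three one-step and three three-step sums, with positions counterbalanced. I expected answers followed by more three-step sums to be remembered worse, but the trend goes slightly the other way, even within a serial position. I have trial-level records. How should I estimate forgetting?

Split the answers by the length of their own sum first. Children tend to lose multi-step answers more often, although those steps add no holding time. Intermediate totals might compete, but that explanation is untested.

With exactly three long sums, having more of them after an answer makes it likelier that the answer came from a short one, even within a position. The forgetting you miss is approximately the long-sum cost times the gap in long-sum share between delay conditions. If the shares differ by half, you miss about half that cost, which can reverse a weak trend.

Score against the children's spoken answers, and use only delay contrasts with identical position and own length. Then fit this binomial model:

`recalled ~ own_long + later_long_count + factor(position) + factor(session) + (1 | child)`

The first coefficient estimates the own-sum cost, and the second estimates forgetting from time plus interference. If the second is negative but flattens or turns positive without `own_long`, masking is likely.

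Your fixed mix still leaves preceding lengths entangled with these effects. To resolve that, collect lists with every length assigned independently.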